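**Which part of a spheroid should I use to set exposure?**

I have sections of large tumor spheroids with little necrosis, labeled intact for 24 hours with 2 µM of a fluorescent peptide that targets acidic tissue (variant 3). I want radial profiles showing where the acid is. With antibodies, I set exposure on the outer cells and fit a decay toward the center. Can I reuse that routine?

**Best answer:** Set exposure on the core of an equatorial section, and skip the decay fit. With pHLIP variant 3 under these conditions, expect the core to be much brighter than the outer cells. Exposing for the edge could saturate the very region you want.

A decay model assumes that access determines brightness. Here, peptide that inserts in acidic tissue seems to remain there, so a day of gradual capture more than makes up for restricted entry. Moving inward, you should see a moderate rim about 50 µm thick, a minimum at around 50-100 µm, and then a strong rise.

Subtract background and use 20 µm bins so that you don't smooth away the minimum. Also profile spheroids labeled with K-pHLIP, the non-inserting control. It should reproduce the rim, which points to adsorption, but lack the inner rise. That probe-only rise marks the acidic compartment, although it gives no pH number without calibration.

The evidence comes from one colorectal line, so inspect a few of your own profiles before fixing the settings.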